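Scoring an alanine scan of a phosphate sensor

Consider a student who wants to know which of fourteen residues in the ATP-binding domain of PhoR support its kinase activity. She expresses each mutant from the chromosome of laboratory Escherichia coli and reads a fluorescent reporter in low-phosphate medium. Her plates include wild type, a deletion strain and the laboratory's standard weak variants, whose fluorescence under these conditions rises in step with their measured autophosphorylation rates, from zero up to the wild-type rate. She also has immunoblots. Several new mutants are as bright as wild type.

Before interpreting such a scan, ask whether a partly disabled kinase would look different from a healthy one. In many pathways it would not, because residual activity drives the full response. Normal-looking mutants must then be purified and assayed for autophosphorylation before their residues can be dismissed. Here, the standard variants show that fluorescence tracks kinase activity over the whole range of interest, under the same conditions. A substantial loss of activity would be visible, so the student can score the scan from her reporter in the ordinary way.

1. Subtract the medium blank from the fluorescence and optical density readings, then divide fluorescence by density for each well.

2. Calculate relative output as (mutant − deletion) / (wild type − deletion), using controls from the same plate. The deletion strain then scores zero and wild type scores one.

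3. Confirm that the standards fall in their usual positions, as a routine check on each plate.

4. Average at least three independent cultures per mutant and calculate a confidence interval.

5. Choose a cutoff outside the variation among wild-type cultures. The output that corresponds to half of wild-type kinase activity, read from the standards, is a reasonable but arbitrary choice.

6. Examine the immunoblot for each dim mutant. If the receptor is scarce or missing, report an abundance defect, since low output then says little about catalysis.

7. Call a residue important if the receptor is present and the interval lies below the cutoff. Call it unimportant under these conditions if the interval lies above. Leave it unresolved if the interval spans the cutoff, in which case more cultures may settle the matter.

The mutants that are reliably as bright as wild type therefore mark residues that are unimportant under these conditions, and they need no purification. The student should show the standards beside her results so that readers can see the basis for those calls.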